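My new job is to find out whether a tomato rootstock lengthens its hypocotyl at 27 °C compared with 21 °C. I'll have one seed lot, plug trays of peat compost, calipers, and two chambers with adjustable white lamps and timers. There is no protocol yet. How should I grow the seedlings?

I'm after a yes or no about one influence on a trait that has several. A negative answer in that setting may hold only for the background and age I happened to pick. Light also controls hypocotyls, so lamps chosen for stocky plants might make a responsive rootstock look indifferent.

That happens in Arabidopsis. Without long nights, seedlings warmed from germination respond well at about 10 μmol m⁻² s⁻¹ and hardly at 100, although four cool days first, or short days, allow strong responses in bright light. Even the photoreceptor CRY1 seems to switch roles between regimes, and the reason is unknown.

For tomato I can only suspect something similar, so I'll vary intensity, schedule and day length together. I'll pilot 10 and 100, in long and short days, with warming either from germination or after four cool days. Then I'll repeat the best combination with 30 seedlings per group in three biological replicates, and state all three conditions with my answer.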